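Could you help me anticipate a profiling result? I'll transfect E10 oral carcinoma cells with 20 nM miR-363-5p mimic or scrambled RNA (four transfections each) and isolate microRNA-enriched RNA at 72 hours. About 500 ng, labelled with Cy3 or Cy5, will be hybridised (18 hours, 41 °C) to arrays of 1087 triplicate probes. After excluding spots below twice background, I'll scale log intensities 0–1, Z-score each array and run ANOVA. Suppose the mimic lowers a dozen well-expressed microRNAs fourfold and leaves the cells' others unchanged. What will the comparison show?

I first wonder about Z-scoring, which suits messenger RNA arrays because thousands of unchanged transcripts anchor the mean and spread. Here, perhaps only 250 probes will pass the filter. Twelve falling by two log2 units would lower the mean by roughly 0.1. If they start three units above the mean and the standard deviation is two, the spread shrinks by roughly 5%. Unchanged, well-expressed microRNAs would then drift upwards by about 0.1 to 0.3 log2 units, which is small beside the real fall. Serious distortion would need only a few dozen probes to be detected.

The mimic could become the brightest spot and reset the 0–1 scale, but Z-scoring cancels that linear rescaling exactly. Its one high value also partly offsets the shifts above.

Labelling and hybridisation efficiencies vary by sequence, but I am comparing each probe with itself. With dyes balanced across treatments, the remaining bias should be far below fourfold.

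I expect the dozen to stand out as decreased, by roughly one Z unit, and miR-363-5p to rise strongly if probed. The rest should look essentially unchanged, and I wouldn't interpret a slight shared upward drift as induction, even if a few probes reach significance.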